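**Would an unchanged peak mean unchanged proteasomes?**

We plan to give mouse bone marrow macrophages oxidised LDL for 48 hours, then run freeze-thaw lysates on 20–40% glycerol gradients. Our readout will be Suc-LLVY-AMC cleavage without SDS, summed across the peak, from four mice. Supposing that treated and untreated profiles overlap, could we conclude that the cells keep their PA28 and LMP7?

**Best answer**

You would be reasoning from how fast a population of enzymes works to what it is made of. That succeeds only if the rate depends on the part you care about. A part can be abundant, and potent in isolation, yet leave little trace when it goes, because something else fills its place or was already doing most of the work.

Both of your proteins raise this difficulty. PA28 strongly stimulates purified cores, but macrophages without it can give a nearly normal gradient peak, even without SDS. One untested explanation is that the signal comes mainly from particles with a 19S cap. When LMP7 is absent, cores incorporate β5 instead. Reports then disagree on whether cleavage falls, holds or rises, and nobody knows why. You could therefore declare the composition unchanged in cells that have lost either protein.

Overlapping profiles would show only that cleavage of this peptide is preserved in your preparation. To say that PA28 and LMP7 remain, blot every sample for both. Save some unfractionated lysate for this, where PA28β is a reasonable marker, although it may miss selective PA28α loss or failed docking.

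Since findings are mixed across labs, check what your own assay can see before treating any cells. Run wild-type, PA28-knockout and LMP7-knockout macrophages at equal protein loads, divide each summed peak by the wild-type value, and see whether either knockout falls outside the replicate scatter.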